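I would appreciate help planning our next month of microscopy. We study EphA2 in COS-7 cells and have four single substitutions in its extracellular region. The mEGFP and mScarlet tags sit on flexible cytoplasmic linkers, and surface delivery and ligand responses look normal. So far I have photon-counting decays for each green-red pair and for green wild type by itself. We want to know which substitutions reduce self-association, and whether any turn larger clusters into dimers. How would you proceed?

Your most valuable addition is a green-only sample of every mutant. Distance from the tag and normal receptor behavior do not guarantee an unchanged donor lifetime. It can differ by as much as FRET would shorten it, so your wild-type reference could erase an interaction or create one. Such shifts are unexplained, and their frequency is unknown.

First, schedule ten transfections per session: five donors alone and five with their matching acceptors. Add a non-interacting membrane pair as a crowding control.

Second, examine the five baselines at the plasma membrane under the same settings. Where a difference exceeds replicate variation, check the plasmid and take an emission spectrum. A displaced spectrum calls for reviewing crosstalk, detection corrections and the Förster radius. Keep references separate unless their differences prove much smaller than the effect you need to resolve.

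Third, obtain each variant's efficiency as 1 − τDA/τD, using its own paired and green-only amplitude-weighted lifetimes, respectively. Do not rank raw lifetimes, and question the reference if an efficiency comes out negative.

Fourth, span green-to-red ratios of 1:1 through 1:40. Quantify what the cells actually express, stay at low surface density and judge the signal against the crowding control.

Fifth, combine membrane photons for each condition, since cell averages cannot resolve assembly size. Divide the normalized paired decay by that variant's normalized green-only decay. Fit this ratio to (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), allowing for instrument response and using only as many components as the residuals demand. Each xᵢ is a donor fraction transferring at rate kᵢ, and the plateau represents donors without detectable transfer.

Sixth, graph Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ against acceptor fraction. A flat trend with growing Σxᵢ fits dimers, whereas a climb suggests larger clusters once crowding is ruled out. A weakly quenched mutant could thus remain dimeric.

Finally, cross-check association by co-immunoprecipitation, and treat any subunit count as model-dependent.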